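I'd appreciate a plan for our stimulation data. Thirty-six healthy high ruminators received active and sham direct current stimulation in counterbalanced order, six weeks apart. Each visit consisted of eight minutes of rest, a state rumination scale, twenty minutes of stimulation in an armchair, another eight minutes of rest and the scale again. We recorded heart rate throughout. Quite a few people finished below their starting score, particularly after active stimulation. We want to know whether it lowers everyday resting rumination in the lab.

A standard crossover analysis suits this question. Repeated rumination experiments run into trouble when they rely on a social stressor, such as a speech before a panel, to provoke rumination twice. The second induction may produce almost no reliable increases, and a decline before the stressor can disguise whatever response remains. Your visits contain only rest, ratings and stimulation, so there is no induction to verify and both periods can be used.

1. Plot the raw scores by treatment and visit.
2. Fit a mixed model for the final score, with treatment, visit, order and that day's starting score as fixed effects and a random intercept for each participant. Add each person's mean starting score to separate within-person from between-person baseline effects.
3. Inspect the residuals, and check whether participants could guess their condition.
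4. Report the active-minus-sham estimate with its 95% confidence interval.

Sitting quietly may lower scores by itself, but the sham visit accounts for that. If active stimulation gives clearly lower adjusted scores and blinding held, read that as a short-term reduction in resting rumination.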